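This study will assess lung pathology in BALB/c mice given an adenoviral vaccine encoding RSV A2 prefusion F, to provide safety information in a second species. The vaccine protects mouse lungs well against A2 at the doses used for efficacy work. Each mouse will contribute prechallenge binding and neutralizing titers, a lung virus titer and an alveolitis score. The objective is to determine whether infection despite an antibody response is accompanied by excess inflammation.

The primary population will be mice with either type of antibody and culturable lung virus. A2 challenge is expected to leave this population almost empty, and a larger inoculum risks adding inflammation without adding breakthrough. The study will therefore pair a standard inoculum of a subgroup B strain with vaccine doses that barely produce seroconversion.

This approach derives from cotton rats, and its doses cannot be assumed for mice. A pilot will confirm that the B strain replicates in unvaccinated lungs and will titrate vaccine in two- to threefold steps toward roughly 75% seroconversion. Enrollment will equal the required primary population divided by its pilot proportion, plus a reserve. A protective-dose arm will be retained.

Validity requires significantly greater alveolitis after formalin-inactivated vaccine than after mock vaccination or previous infection. The primary population, seronegative infected mice and seropositive protected mice will each be compared with those three controls, without pooling. Any excess over the negative controls will be reported. A finding of no enhancement will not be taken to exclude risk in infants.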